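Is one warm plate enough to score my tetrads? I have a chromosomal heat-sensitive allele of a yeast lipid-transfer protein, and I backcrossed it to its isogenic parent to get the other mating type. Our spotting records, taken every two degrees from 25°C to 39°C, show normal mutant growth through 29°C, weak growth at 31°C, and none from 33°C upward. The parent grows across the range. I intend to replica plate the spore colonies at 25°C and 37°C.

**Best answer:** Yes, score them at 37°C. A single warm plate misleads when heat triggers a response that rescues the mutant. Some boi1 alleles, for instance, fail at 35°C and grow again at 37°C, possibly thanks to extra PI(4,5)P2. Your records already cover the intermediate temperatures and show no rebound, and an isogenic cross keeps the same background. Put both parents on each plate, incubate for two days, and call spores mutant if they grow only at 25°C. Expect two mutant and two wild-type spores in each complete tetrad.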